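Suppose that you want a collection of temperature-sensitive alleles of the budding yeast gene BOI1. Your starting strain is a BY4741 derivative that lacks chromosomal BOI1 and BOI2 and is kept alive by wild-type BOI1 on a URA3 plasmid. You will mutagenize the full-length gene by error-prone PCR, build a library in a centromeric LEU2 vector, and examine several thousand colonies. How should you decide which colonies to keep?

The choice that matters most is the set of temperatures in the primary screen. It is tempting to use only 26°C and 37°C, on the reasoning that the hottest plate is the hardest test. In this background, however, cells relying on the plasmid-borne, full-length alleles boi1-1, boi1-2 or boi1-3 grow at 26°C, fail at 35°C, and grow quite well again at 37°C. A screen of the two endpoints would discard all three. For a new library, therefore, start with two warm plates.

1. Transform the library into the starting strain and select on medium lacking leucine at 26°C. Carry wild-type BOI1 in the same vector through every step.
2. Replica plate onto 5-fluoroorotic acid (5-FOA) at 26°C to select cells that have lost the URA3 plasmid. This exchange, called plasmid shuffling, yields conditional BOI1 mutants where chromosomal integration yields none.
3. Replica plate the survivors onto three plates, and incubate one each at 26°C, 35°C and 37°C for two days.
4. Keep every colony that grows at 26°C and fails on either warm plate, picking it from the 26°C copy. Growth at 37°C does not cancel a failure at 35°C.
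5. Spot serial dilutions of each candidate beside wild type at 26, 30, 35 and 37°C, and score after two days.
6. Repeat the spot test whenever you move a mutation into a different construct. Full-length Boi1 carrying W794R supports growth at 37°C, for example, but the isolated PH domain carrying it does not.

Do not postpone the 35°C plate until the retest, because by then the colonies that needed it will have been thrown away. Nor should you drop it after a small pilot, since hits can be too rare for a pilot to show its worth. Screen the whole library at all three temperatures, and move to a single restrictive temperature for each allele once you know its profile.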